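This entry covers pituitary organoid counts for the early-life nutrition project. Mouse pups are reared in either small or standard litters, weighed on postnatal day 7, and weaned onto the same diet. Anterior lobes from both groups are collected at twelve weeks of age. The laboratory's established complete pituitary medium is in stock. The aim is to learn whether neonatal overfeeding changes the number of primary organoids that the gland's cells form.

Complete medium distorts comparisons when one group's cells come from neonates, because the adult formulation suppresses their outgrowth. Such work needs a parallel reduced medium containing RSPO1, EGF, p38 inhibitor and cholera toxin. Here, every gland is collected at twelve weeks. Both groups supply adult cells, so use complete medium as usual.

1. Prepare at least three independent suspensions per group, each from a different litter. The treatment is applied to whole litters, so littermates are not independent replicates.

2. Balance the sexes and process both groups in each session. This keeps sex and dissociation day from being confused with rearing history.

3. Count viable cells and seed 10,000 per Matrigel dome, with several domes per suspension. Equal input makes yields comparable, and repeated domes reduce plating noise.

4. Reserve some of each suspension and measure its SOX2-positive fraction. A change in yield could reflect either stem cell abundance or the behavior of each stem cell.

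5. Feed all domes from one batch of complete medium on one schedule. The formulation suits adult tissue, and a shared batch removes an avoidable source of variation.

6. Count on a fixed day before passaging, using coded plates and a preset size threshold. Passaging fragments organoids, so later counts no longer measure initial formation.

7. Stain representative organoids for SOX2 and pituitary hormones. They should express SOX2 and lack hormones, as expected of stem cell organoids.

8. Report organoids per cell seeded and organoids ÷ (cells seeded × SOX2-positive fraction). The pair helps separate abundance from activity.

9. Average the domes from each suspension, then compare groups with litter as the experimental unit. Give the difference and its confidence interval, since a small experiment may leave modest effects unresolved. Read the result as the effect of early rearing on adult organoid formation under standard conditions.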